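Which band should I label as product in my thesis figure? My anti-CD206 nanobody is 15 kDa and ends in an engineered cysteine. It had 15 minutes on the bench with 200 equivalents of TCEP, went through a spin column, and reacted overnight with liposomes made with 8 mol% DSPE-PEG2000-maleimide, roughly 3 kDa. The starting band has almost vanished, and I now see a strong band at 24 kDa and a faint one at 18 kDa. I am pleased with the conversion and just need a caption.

Most people would label the strong band as product and blame its position on PEG running oddly. Do the subtraction first: (24 − 15) / 3 is three lipids, whereas (18 − 15) / 3 is one. The faint band is probably the molecule you wanted. A dimer would sit nearer 30 kDa.

Burial does not reliably protect a nanobody's internal disulfide from TCEP. Opening it supplies two more thiols, and your maleimide-rich membrane can catch them all.

Before writing the caption, repeat the reaction with the same TCEP excess for 5 minutes on the bench, or 15 on ice, and desalt at once. Replace half the maleimide-lipid with methoxy-PEG-lipid, giving 4 mol% each. Going down to 1–2% can leave half or more of the protein uncoupled. Run quenched samples before dialysis, alongside free nanobody and your old preparation. If signal moves from 24 to 18 kDa with little free protein, keep the new recipe.

Gel counts are only inferences, and extra anchors have not been proved to spoil binding, so use mass spectrometry and a cell binding test before claiming either.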